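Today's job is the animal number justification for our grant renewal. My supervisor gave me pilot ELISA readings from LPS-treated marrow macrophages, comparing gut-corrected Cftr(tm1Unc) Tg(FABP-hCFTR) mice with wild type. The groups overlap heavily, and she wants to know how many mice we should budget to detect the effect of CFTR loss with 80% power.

I cannot take an effect size for CFTR loss from this pilot. Macrophages of that strain express the human rescue transgene, so both groups probably contained CFTR. That may explain the overlap, although functional rescue is unproven, and buying more animals would only repeat the wrong comparison.

I will budget for transgene-free nulls and wild-type littermates, including RNA and protein checks for both mouse and human CFTR in their macrophages. I will base provisional numbers on the smallest difference we care about, then revise them using the variance from verified cells.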